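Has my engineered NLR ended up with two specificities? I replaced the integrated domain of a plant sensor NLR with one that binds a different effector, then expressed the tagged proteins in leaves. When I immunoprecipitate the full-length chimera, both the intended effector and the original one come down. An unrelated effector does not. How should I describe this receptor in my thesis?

Hold off on claiming two specificities. Co-IP detects association anywhere on a receptor, and most of yours is unchanged, so the original effector may come down without binding the new domain or triggering anything. Delete the domain by joining its flanks, and run that construct beside the wild type and chimera with both effectors. Then let cell death with the helper NLR decide specificity. A band that survives deletion, with no purified-domain binding and no death, indicates unproductive association. Few receptors have been examined for this, so check yours.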